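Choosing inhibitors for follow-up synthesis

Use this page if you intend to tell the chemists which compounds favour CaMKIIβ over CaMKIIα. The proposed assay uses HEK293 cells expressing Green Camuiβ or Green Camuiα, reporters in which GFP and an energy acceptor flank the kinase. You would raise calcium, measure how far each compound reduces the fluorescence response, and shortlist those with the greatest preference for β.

Green Camuiβ gives a large share of undersized species in cleared HEK293 lysate, unlike its α counterpart. Should those species respond differently, your shortlist could reflect the reporter's condition.

1. Prepare separate cleared lysates of the β reporter and β tagged only with GFP. This reference separates reporter problems from β's behaviour in the extract.
2. Probe a denaturing blot of supernatants and pellets for GFP. Resolve any cleavage first, because fragments can mimic failed assembly.
3. Compare the supernatants by size-exclusion chromatography. Include GFP-tagged α to locate full complexes, since smaller species emerge after it.
4. If both β proteins emerge late, or most protein pellets, revise the extraction and examine untagged β by antibody, because the design may be blameless.
5. If both are intact and full size, calibrate with mutants lacking calmodulin binding or the autophosphorylation site, then rank compounds.

A new colleague might ask, "If only my reporter is small, and it's uncut, can I count on new linkers? What if they don't help?"

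No, they are just an unproven first attempt. Try moving the tags next, and size every version. If none passes, choose compounds using a substrate phosphorylation assay with untagged kinases.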